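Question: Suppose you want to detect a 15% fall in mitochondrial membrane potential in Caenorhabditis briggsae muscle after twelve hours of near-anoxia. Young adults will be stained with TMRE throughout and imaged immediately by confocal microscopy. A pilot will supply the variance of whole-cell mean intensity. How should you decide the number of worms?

Model answer: The calculation assumes that brightness measures the same thing in both groups. If treatment introduces another stained structure, the error is systematic, and replication cannot shrink it.

In C. elegans, hypoxia induces mitochondrial protein aggregates that TMRE labels, by an unknown mechanism. The same is plausible in C. briggsae. As an illustration, puncta covering 10% of the measured area at threefold brightness raise the mean by 20%, enough to conceal the fall being sought.

First inspect unsaturated pilot stacks for puncta. If there are none, use the ordinary calculation. If they appear, exclude them from a generous mitochondrial mask, with a margin of one resolution width, and count them separately. Check that FCCP collapses what remains. Then calculate the sample size from the variation between worms in their median retained intensity, normalized to same-day normoxic controls.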